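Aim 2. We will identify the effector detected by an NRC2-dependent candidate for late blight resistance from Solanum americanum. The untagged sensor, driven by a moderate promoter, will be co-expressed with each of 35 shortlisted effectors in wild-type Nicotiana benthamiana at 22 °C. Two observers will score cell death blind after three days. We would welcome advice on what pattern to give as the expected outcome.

Review: The outcome depends on something the paragraph takes for granted, namely that a transplanted protein will remain off among the recipient's signalling proteins. Being off is a property of the whole partnership. Change one member, and activity may appear with no input.

In this aim the recipient contributes the NRC helpers. Should the sensor activate them by itself, both observers will faithfully record 35 positives, and any true match will be invisible. The moderate promoter is no assurance, since this kind of death can persist at lower expression. The evidence covers very few sensors, and others behave well, so I would make the prediction conditional on a pilot.

State that the sensor will first be expressed alone in wild type and in nrc2/3/4 plants. If death is confined to wild type, the screen should move to the knockout, with an S. americanum NRC delivered alongside sensor and effector. Try NRC2 first, and show both that it stays quiet with the sensor and that it supports a known sensor and effector. Donor origin is insufficient, as donor NRC3 can also give unwanted death. With a validated helper, you can expect green tissue except where an effector triggers a response.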